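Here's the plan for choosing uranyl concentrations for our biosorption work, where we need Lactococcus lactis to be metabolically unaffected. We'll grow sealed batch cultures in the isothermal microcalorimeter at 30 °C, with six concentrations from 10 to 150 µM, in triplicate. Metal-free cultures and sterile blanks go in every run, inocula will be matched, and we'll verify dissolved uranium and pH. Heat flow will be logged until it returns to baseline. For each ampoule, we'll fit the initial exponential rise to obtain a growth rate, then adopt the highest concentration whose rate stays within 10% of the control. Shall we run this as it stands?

Matched inocula, controls and sterile blanks deal with most variation in starting biomass and with background heat. Oxygen depletion in sealed ampoules is a minor concern for a fermentative organism, and checking dissolved uranium guards against simple precipitation. The remaining question is whether the initial exponential rise represents the exposure that the cells experience throughout the culture.

It may well not. Early on, there are few cells, the pH is near its starting value, and much of the uranyl is likely to be held by phosphate, carbonate or organic components of the medium. As Lactococcus multiplies, it releases lactic acid, lowers the pH and consumes some of those ligands. Uranium can then shift into more available forms without any change in its dissolved total. Meanwhile, the cells have had longer to accumulate metal and must spend more energy resisting acid. Measuring pH and dissolved uranium would document part of this change, but neither measurement enters the selection rule.

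A culture could therefore begin at the control rate and later slow prematurely, reach a lower peak or release a different amount of heat. The proposed rule would pass it as unaffected. That matters especially for biosorption, where dense cells remain in contact with the metal. I consider this a substantial risk, although the concentration at which it would appear cannot be predicted.

Run the cultures as designed, but change the decision rule first. Since the complete traces are already being recorded, require peak heat flow and total heat, as well as initial rate, to stay within 10% of the control, with no reproducible change in the shape of the later curve. Adopt the highest concentration that meets all of these conditions, accepting that it might lie below 10 µM.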